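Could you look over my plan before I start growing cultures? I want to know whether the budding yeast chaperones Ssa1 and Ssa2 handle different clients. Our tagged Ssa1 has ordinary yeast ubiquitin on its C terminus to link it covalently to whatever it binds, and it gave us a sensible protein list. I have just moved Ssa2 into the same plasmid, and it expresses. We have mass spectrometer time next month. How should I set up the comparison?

Before growing anything, change ubiquitin's lysine 48 to arginine (K48R) in both plasmids. Your Ssa1 list cannot vouch for Ssa2. In these traps, called UBAITs, wild-type ubiquitin can leave one paralog unaffected and the other with almost no hits, probably because K48-linked chains direct its conjugates to the proteasome. Ssa chaperones help deliver proteins for degradation, which makes them plausible casualties.

Next, make a ubiquitin-only control and a ΔGG version of each bait, lacking the two terminal glycines. Proceed once blots show ladders for the active baits and none for ΔGG. Book about twelve active and twelve ΔGG denaturing purifications per chaperone, including fresh Ssa1 samples.

Score enrichment as the active mean over the ΔGG mean, using intensities normalized to bait. Shuffle labels 1,000 times for p-values, hold the false discovery rate at 5%, and remove the ubiquitin-only hits.

I am extrapolating from human cells, where the mechanism is unproven. You could blot old and new fusions with and without brief proteasome inhibition, although that diagnostic is untested.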